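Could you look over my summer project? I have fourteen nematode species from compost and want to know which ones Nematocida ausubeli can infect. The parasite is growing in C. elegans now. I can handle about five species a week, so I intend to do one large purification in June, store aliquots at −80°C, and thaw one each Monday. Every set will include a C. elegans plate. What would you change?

Replace the Monday thaw with a Monday purification. Stored spores can fail in a barely susceptible species while your C. elegans plate still looks convincing, which would shorten your host list without warning.

1. Keep the infected culture running, and have each week's larvae ready on Monday.
2. Purify, filter away worms and eggs, count, and inoculate that day.
3. Give all species equal doses, add a higher dose, and use at least two strains of each. Repeat the C. elegans and spore-free controls weekly.
4. Incubate at 23°C, look for meronts and spores at about 72 hours, and recheck negatives at 120 hours.
5. Aim for three rounds per species with separate preparations, logging spore age, storage history, and infected and total counts.

For zero infections among n worms, report none detected, with a 95% upper bound near 3/n for that inoculum.

The storage loss is poorly documented, and its speed is unknown. You can check it by testing one preparation on your least susceptible confirmed host before and after storage. Frozen aliquots remain fine for routine C. elegans infections.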